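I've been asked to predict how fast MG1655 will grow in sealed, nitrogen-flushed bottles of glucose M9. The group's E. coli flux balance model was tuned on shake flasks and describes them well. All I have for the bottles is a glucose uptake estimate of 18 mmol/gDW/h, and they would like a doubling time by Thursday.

Most people would just shut off oxygen and solve. But aerobically fitted ATP maintenance totals about 70 mmol/gDW/h in fast growth, whereas anaerobically it is about 20, almost regardless of growth rate. Keeping it could lower my predicted growth by a third to a half.

I'll replace both terms, starting with growth-associated maintenance near zero and non-growth-associated maintenance near 20, then vary each to show sensitivity. Other labs' results are mixed, so I'll ask for the bottles' acetate, ethanol and formate rates to check that this holds here.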